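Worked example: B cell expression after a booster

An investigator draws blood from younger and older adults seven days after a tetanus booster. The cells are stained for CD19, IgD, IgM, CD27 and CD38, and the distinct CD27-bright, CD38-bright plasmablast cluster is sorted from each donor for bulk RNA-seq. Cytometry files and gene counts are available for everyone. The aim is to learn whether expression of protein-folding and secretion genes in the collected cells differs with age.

Begin by asking whether the gate separates the intended cells from their neighbours. Trouble arises particularly with the IgD+ CD27− naïve gate, which can admit memory cells in proportions that vary with disease. The sorting markers cannot reveal these intruders, so comparisons of naïve fractions need receptor mutation counts.

This investigator collected plasmablasts. Their very bright CD27 and CD38 staining sets them apart, and their conventional gate is generally very pure. Mutation counts would add little, since both plasmablasts and memory cells commonly carry mutations. Further CD20, CD21 and CD24 restrictions would needlessly reduce the yield.

The standard analysis therefore applies. Confirm consistent gating and library quality, filter weakly expressed genes, and normalise, taking care that abundant immunoglobulin transcripts do not dominate the scaling. Test the age effect with donors as replicates and batch as a covariate, controlling the false discovery rate.

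Published experience with B cell gate purity is not uniform. During routine quality control, check that your own libraries show the expected strong expression of plasmablast genes such as XBP1 and PRDM1.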